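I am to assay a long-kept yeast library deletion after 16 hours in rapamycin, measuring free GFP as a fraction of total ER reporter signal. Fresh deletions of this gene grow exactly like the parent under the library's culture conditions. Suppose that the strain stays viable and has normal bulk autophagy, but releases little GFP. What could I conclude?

Uneven loading is no concern, since the fraction is calculated within each lane. An old mutant stock does make me think of takeover by cells that have escaped a handicap. With some yeast editing plasmids, the largest colonies probably arise from cells that shed the burdensome machinery.

Suppression is probably why library end3Δ survives overnight rapamycin while fresh knockouts die extensively, forcing acute depletion and early scoring. But that takeover requires a growth cost to relieve. My deletion has none under the conditions in which it was kept, so a suppressor would have gained nothing.

I can keep the 16-hour endpoint, normalise to wild type, and read the result as usual: this strain has a selective defect in ER-phagy.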